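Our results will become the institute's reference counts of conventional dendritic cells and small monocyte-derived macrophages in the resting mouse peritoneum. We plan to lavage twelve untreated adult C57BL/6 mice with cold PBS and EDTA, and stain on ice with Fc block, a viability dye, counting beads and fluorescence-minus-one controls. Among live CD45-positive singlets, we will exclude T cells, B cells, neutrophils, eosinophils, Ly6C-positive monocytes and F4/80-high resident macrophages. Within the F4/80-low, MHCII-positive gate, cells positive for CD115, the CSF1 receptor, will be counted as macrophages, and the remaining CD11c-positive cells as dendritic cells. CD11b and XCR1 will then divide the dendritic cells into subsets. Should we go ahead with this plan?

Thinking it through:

Both counts hinge on CD115, so I need to know how cleanly it divides these cells. Could macrophages lose it and fall into the dendritic gate? The receptor is readily shed and internalised in warm or stimulated cells. Here the mice are untreated, the lavage is cold and contains EDTA, and there is no digestion, so I expect little loss.

Could the abundant resident macrophages or B cells leak through? They greatly outnumber the targets, so even a small fraction might count. However, resident macrophages are very bright for F4/80 and mostly low for MHCII, so they must cross two boundaries. B cells are MHCII-positive, but their lineage staining is strong, and escapees would still need CD115 or CD11c. Neither worries me much.

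Does CD115 positivity really make a cell a macrophage? Dendritic cell precursors express the CSF1 receptor, and some mature CD11b-positive type 2 dendritic cells retain it. Those cells can also be F4/80-low and MHCII-positive, while some small macrophages express CD11c. Nothing else in this panel separates them. Suppose, for illustration, that the CD115-positive gate holds four times as many cells as the dendritic gate. If a tenth of it were dendritic, then for every 100 dendritic cells counted, another 40 would be missed. The loss would fall mainly on the CD11b subset, distorting its ratio to the XCR1 subset too.

Would the controls reveal this? Fluorescence-minus-one tubes show that staining is real, but cannot establish lineage. Twelve mice would simply reproduce the same misassignment precisely, and later users of the reference would inherit it.

I would revise the plan before collecting reference counts. I think overlap is likely, although I am unsure of its size. First, count the CD115-positive, CD11c-positive cells as a separate population. Second, test their identity in a small pilot using the dendritic markers Zbtb46 and CD26 against the macrophage markers CD64 and CD88, then set the final gates accordingly, reporting any cells that remain ambiguous as unassigned.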